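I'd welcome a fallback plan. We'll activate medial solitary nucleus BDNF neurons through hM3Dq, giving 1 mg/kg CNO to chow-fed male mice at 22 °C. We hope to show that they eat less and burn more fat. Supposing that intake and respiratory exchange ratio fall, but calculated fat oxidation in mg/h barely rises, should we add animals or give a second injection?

Both options assume that a strong stimulus just gives a larger version of a weak one's effect. It can instead turn down the whole system, so that one component's share grows while its amount hardly changes.

Your ratio reports fat's share, and mg/h its amount. The mismatch you describe would point to falling total expenditure, which could inflate the feeding effect too.

I'd try less drug. In these neurons, 1 mg/kg can cause torpor-like suppression, probably from too much activation. Run vehicle against 0.03, 0.1, 0.3 and 1 mg/kg, checking hourly expenditure and taking temperatures before injection and 2 and 24 hours later. Expect about 0.03 mg/kg to reduce intake and the ratio while preserving warmth and expenditure. Recalculate fat oxidation at the lowest dose that does so in your mice, and base your claims on that result.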